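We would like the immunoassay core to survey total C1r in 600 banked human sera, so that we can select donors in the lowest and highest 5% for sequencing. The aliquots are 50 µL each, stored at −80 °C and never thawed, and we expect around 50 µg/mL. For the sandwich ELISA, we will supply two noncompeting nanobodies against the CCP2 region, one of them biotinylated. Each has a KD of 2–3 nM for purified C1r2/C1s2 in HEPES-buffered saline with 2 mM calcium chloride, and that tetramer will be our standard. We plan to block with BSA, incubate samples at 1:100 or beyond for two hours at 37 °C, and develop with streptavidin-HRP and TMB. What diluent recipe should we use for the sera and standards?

Is the obvious diluent good enough? HEPES-buffered saline with calcium, BSA and Tween would match the binding measurements and should give a handsome standard curve. But the standard is free tetramer, whereas most serum C1r is assembled with C1q, and calcium supports that assembly. C1q could obstruct a CCP2 epitope, so a low reading might reflect more complete assembly rather than less C1r.

Would dilution remove the difference? At 1:100, 50 µg/mL ÷ 100 = 0.5 µg/mL, and 0.5 mg/L ÷ 90,000 g/mol is about 6 nM C1r. C1 assembles in the nanomolar range, so I would expect partial dissociation that could vary between donors.

How can I make samples and standards alike? High salt can release C1q, but might weaken nanobody binding. EDTA separates C1r from both C1q and C1s, leaving C1r dimers in serum and standard alike.

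Would the nanobodies miss the calcium? Probably not, because the calcium sites lie in the CUB and EGF domains, while CCP2 is stabilised by disulfides. Still, your affinities were measured only with calcium present.

Could activation at 37 °C hide the protein? Cleavage and C1 inhibitor attachment involve the protease region and leave CCP2 intact, so I consider that a smaller risk.

What else could put a donor in either tail? Antibodies bridging the nanobodies could mimic high C1r, and an epitope variant could mimic low C1r. EDTA would fix neither.

What would I use? I would make 20 mM HEPES, 150 mM NaCl, 10 mM EDTA, 1% BSA and 0.05% Tween 20, adjusted to pH 7.4, with no added calcium. Dilute both sera and tetramer standards in it and allow 30 minutes at room temperature before plating. I am fairly confident this will track total C1r, although masking by C1q remains an inference.

My two precautions are to confirm beforehand that the standard still binds well in EDTA and dilutes in parallel with a few sera, and to recheck the selected donors with an antibody against another C1r region before sequencing.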